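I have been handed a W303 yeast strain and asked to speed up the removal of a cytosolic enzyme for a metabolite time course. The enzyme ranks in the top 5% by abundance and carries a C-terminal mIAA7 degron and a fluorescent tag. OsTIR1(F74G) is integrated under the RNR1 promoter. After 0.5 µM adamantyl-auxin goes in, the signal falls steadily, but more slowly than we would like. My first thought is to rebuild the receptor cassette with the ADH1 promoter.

The usual fix is more receptor, and its flaw is that it can overshoot. The very strong TDH3 promoter gains nothing over ADH1, and it can raise degradation before treatment while leaving more target afterwards. My strain uses RNR1, though, which is weak, so there is no excess to worry about. With an enzyme this abundant, moving up to the moderate ADH1 promoter is the right step. I will make the swap and repeat the time course, allowing two hours or longer, since such plentiful proteins can be slow to clear.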